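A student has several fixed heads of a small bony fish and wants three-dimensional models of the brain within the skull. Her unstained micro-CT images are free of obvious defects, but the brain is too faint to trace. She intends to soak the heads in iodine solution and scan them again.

**1. What should she do before soaking them, and why?**

She should remove both lenses. Otherwise they load with iodine and cause beam hardening, which can streak the image and make adjacent brain appear too dark. Her current images cannot reveal a problem that the stain creates, and air and water standards cannot correct it. Support comes only from early observations, so she should examine the orbital region after staining.

**2. What should she cut, and what should she preserve?**

With the specimen kept damp, she makes a short slit at the edge of each cornea, cuts the lens's ligament and muscle, and lifts it free without dragging the eye. She preserves the eye cups, which spares the optic nerves, and keeps the cranium intact.

**3. How will enough stain reach the enclosed brain?**

It diffuses through the skin, mouth, nostrils and severed neck. For a 9 cm fish, she can try four days in 50 mL of aqueous 1% iodine with 2% potassium iodide (w/v), stirred at room temperature and refreshed daily. Scanning at each change shows when the slowest region is ready.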